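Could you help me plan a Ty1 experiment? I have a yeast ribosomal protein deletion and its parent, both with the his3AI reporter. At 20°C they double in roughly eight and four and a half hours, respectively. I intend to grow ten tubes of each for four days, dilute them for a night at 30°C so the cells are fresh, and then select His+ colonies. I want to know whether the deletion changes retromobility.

A quick result from that schedule could make your mutant look more mobile than it is. On day four it may still be growing while the parent has entered stationary phase, where apparent rates can be some sixfold lower. The overnight step adds another error. Although 30°C suppresses new events, the existing His+ fraction falls as cells double, and your strains would double unequally.

Drop the overnight step and give each strain its own harvest time.

1. Use growth curves to pick a density that is comfortably exponential for both, such as 10⁷ cells/mL.
2. Grow your inocula at 30°C, then start the independent 20°C cultures at about 5,000 cells/mL.
3. Work out g = log2(final/initial viable density), here about eleven. Allow lag + g × doubling time, which is about 50 hours plus lag for the parent and 88 plus lag for the mutant.
4. Monitor density and plate as soon as each culture reaches the target, using histidine-free and rich plates. Remedy low counts with more culture volume, never more time.
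5. Calculate frequency as His+ colonies over viable colonies, adjusted for dilution. Check that the doublings really matched. Report them, along with the phase, and call your fluctuation estimates apparent rates, because the estimators assume that marked and unmarked cells grow equally well.
6. Confirm any important difference at another harvest density.

The loss probably reflects a cost of Ty1 activity, but that is unproven, and its size in your background is unknown. To check it, regrow a spare portion of each strain at 30°C and measure frequency before (f0) and after (f1). Compare retention per doubling, w = (f1/f0)^(1/g). Take this g from colony-forming units, since many cells from a stationary culture never restart and the rest divide more than the dilution suggests. If w differs between strains, some of the apparent mobility difference may be unequal loss.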